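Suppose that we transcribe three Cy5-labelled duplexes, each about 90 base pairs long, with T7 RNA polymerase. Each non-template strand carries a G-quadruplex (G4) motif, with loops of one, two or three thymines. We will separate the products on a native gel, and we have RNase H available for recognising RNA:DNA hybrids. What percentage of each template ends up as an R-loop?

Each DNA molecule carries one dye, so under direct Cy5 excitation a band's share of the lane equals its share of the DNA. Transcription moves a fraction F into a faster R-loop, containing an intramolecular DNA G4, and a fraction S into a slower R-loop, containing a DNA:RNA hybrid G4. We want F + S.

Now add 2.5 U RNase H per 20 µL for 5 minutes at 25 °C. On such templates the slower band disappears, while a proportion r of the faster remains. Thus:

Digestible fraction = (F + S) − rF.

Subtraction falls short by rF. Because r rises as loops shorten, the error does not cancel between our templates. This holds whatever causes the survival, and whether or not the remnant contains an intact hybrid. The undigested lane has no r term, so we use its intensities:

R-loop % = 100 × (faster + slower) / total DNA signal in the lane.

This expression requires correctly assigned bands. Substitute 1 mM ITP plus 4 mM GMP for GTP, and neither forms. Substitute 1 mM 7-deaza-GTP plus 4 mM GMP, and only the slower is suppressed. To locate DNA containing just a G4, cool untranscribed template from 95 °C at 1 °C per minute in 100 mM KCl with 40% PEG-200. This marker migrates well ahead of both R-loops. Neither signal matching it nor signal persisting with ITP belongs in the numerator.

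The expression also requires all of F to run together. Add about 0.08% SDS and 10 mM EDTA immediately before loading, since EDTA alone leaves some in higher bands.

Lastly, r depends on conditions and differs among laboratories. Check it with separate digests, 5 minutes at 25 °C and 15 to 30 minutes at 37 °C, alongside enzyme-free samples and the marker. Where both bands clear, r is zero and subtraction is valid. Everywhere else, report the undigested percentage.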